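A second nick in prime editing is meant to raise the yield, ideally by cutting only DNA that is already edited. I've been reading that searches for such guides often come up empty because they insist on Cas9's usual recognition motif, NGG, although the weaker NAG can suffice. What strikes me is that a search written around the standard case never shows you the workable exceptions.

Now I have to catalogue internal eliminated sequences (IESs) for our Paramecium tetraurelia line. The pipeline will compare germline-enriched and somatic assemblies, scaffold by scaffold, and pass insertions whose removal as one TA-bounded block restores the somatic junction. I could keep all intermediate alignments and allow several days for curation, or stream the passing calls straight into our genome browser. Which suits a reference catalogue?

The single block is my NGG, since it describes most real cases and silently excludes the rest. My NAG sites are IESs separated by one or a few retained nucleotides. The aligner can't get a grip on so short a spacer, and reports one long insertion. Deleting between its outermost TAs removes the spacer and one TA that should stay, so the junction is generally wrong. Streaming would cost me both elements, and probably a few percent of the total.

I'll curate, then. The guide designer only has to add a motif, whereas I have to add a second deletion. I'll take every rejected insertion, plus sites seen only as stacks of read-alignment ends, and look for a somatic TA, spacer and TA that recur inside the germline segment. A split counts if it gives two TA-bounded parts of at least about 26 bp and restores the somatic sequence exactly. I'll flag ambiguous splits and check for spanning reads before uploading anything.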